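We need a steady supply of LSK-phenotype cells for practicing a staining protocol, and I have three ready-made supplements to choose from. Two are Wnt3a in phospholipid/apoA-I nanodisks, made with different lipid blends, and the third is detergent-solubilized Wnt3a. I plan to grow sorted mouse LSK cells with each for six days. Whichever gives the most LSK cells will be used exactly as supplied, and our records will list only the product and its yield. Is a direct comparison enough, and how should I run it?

You will use the winning supplement whole and record only its yield, so a direct comparison answers your question.

Empty phospholipid/apoA-I disks do increase total and absolute LSK counts in six-day mouse LSK cultures. That creates a problem when someone wants to say how much growth Wnt3a causes, or that disks deliver it better, and such claims need empty-disk and buffer wells. For your purpose, any cells gained through the carrier are part of the harvest you want. Subtracting them could even lead you to choose a less productive supplement.

1. Pool the cells from a sort and seed the same number into replicate wells for each of the three supplements.
2. Use the medium, serum and cytokines that you will use routinely.
3. Add each supplement at its intended working amount. Leave its lipid, apoA-I or detergent content as supplied, since these belong to the product being compared.
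4. Spread the groups across the plate so that none sits mainly in edge wells, and feed them on the same schedule.
5. Harvest everything on day six. Count live cells and stain for lineage markers, Sca-1 and c-Kit, applying the same gates throughout.
6. Multiply each well's live count by its LSK fraction. Rank the supplements by this number, because the one with the highest percentage may not provide the most cells.
7. Repeat with independent sorts, comparing the supplements within each sort to see whether the ranking holds.

There is no need to prepare empty disks, as their result would not change which product yields the most. Adopt the supplement that reliably gives the largest absolute LSK harvest, and let cost or convenience break a tie.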